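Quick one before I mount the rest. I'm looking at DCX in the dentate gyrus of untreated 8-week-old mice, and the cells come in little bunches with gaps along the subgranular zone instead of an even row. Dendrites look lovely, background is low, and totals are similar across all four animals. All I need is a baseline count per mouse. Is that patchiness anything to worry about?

No, that patchiness is normal. Progenitors in the subgranular zone divide in small clusters, often near blood vessels, and their daughters stay close together for a while, so DCX cells appear in bunches with gaps. With good dendrites, low background and similar totals in all four mice, go ahead and mount the rest.

Because the cells are clustered, a few selected fields can mislead you. Take every sixth section from a random start through the whole dentate gyrus, and cover both blades. Count cell bodies in the subgranular zone and granule cell layer at 40x or higher, focusing through each bunch with a nuclear counterstain to separate touching cells. Leave out those cut at the top surface to limit overcounting, then multiply by six and note whether the total is for one side or both.

At eight weeks there are a lot of cells, so every twelfth section (multiplied by twelve) or an optical fractionator is reasonable if counting gets slow.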